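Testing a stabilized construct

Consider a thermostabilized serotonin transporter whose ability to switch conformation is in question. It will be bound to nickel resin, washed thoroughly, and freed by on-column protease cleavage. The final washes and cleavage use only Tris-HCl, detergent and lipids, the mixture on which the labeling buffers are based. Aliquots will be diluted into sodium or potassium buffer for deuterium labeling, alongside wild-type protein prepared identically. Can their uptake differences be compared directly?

Nickel purification can complicate an ion comparison when the protein is eluted with imidazole and merely diluted. Serotonin transporter samples in detergent that retain imidazole gain additional deuterium in some regions in potassium, though hardly any in sodium. A construct could then appear more responsive than it is. Such eluates should be dialyzed into each ion buffer before labeling.

What matters is the liquid in which the protein leaves the column. In this design a protease releases it into the common base of the labeling buffers. That liquid contains neither imidazole nor either test cation, so each aliquot meets only the ion intended for it. An extra buffer exchange or an imidazole control would serve no purpose.

The ordinary analysis therefore applies. Label replicates of both proteins under matched conditions, and calculate potassium uptake minus sodium uptake for each peptide and time. Compare these differences across the peptides that the two proteins share. If the construct reproduces the wild-type pattern with changes larger than replicate error, conclude that it retains the ion-dependent switch.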